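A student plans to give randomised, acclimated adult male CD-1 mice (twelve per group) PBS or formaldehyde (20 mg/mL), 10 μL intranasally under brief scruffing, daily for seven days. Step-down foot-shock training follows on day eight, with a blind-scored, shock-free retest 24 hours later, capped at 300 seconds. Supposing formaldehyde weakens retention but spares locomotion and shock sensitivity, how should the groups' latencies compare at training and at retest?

Let's start with the dose. Ten microlitres at 20 mg/mL gives us 0.2 mg a day, roughly 6 mg/kg in a 35 g mouse. Formaldehyde is metabolised within minutes, so it won't accumulate between doses or linger until training. A 2% solution will irritate the nose, but to distort step-down performance that would chiefly have to alter movement or shock perception, which we are supposing intact.

Could scruffing and nasal dosing make the mice anxious enough to stay on the platform? We have perhaps 30 seconds of restraint daily, a few minutes altogether, ending a day before training. The PBS mice get the same handling. Any extra hesitation from formaldehyde's sting would plausibly amount to seconds, against a learned delay of minutes, and we would see it in the training latencies.

Next we check whether the scale runs out. Naive mice step down in roughly 5 to 20 seconds, while trained controls might wait 150 to 300. Some controls may reach the cap, compressing the difference, but hiding it would take training so strong that most impaired mice also waited five minutes. Nothing here suggests that.

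So we expect short, similar latencies in both groups at training, before either has learned about the shock. At retest, PBS mice should wait much longer, some to the cap, while formaldehyde mice should step down sooner than controls, though probably later than they did at training.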